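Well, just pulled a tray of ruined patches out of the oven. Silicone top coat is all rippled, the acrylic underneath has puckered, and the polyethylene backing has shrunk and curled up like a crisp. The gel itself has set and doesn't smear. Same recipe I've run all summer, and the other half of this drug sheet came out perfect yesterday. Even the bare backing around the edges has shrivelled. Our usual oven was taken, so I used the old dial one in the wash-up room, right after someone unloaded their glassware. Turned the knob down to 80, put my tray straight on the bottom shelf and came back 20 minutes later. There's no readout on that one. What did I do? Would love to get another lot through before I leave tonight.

The oven was almost certainly far hotter than 80 °C, either still cooling from the glassware or because the dial is off. The bottom shelf may have added direct heat from the element. Polyethylene shrinks as it nears melting, around 110 °C for low density grades, and drags the coatings with it. The shrivelled bare edges and yesterday's good half clear your recipe.

You can run another lot tonight if you have more dried drug sheet:

1. Open the door to dump the heat, then put a thermocouple or oven thermometer on a tray on the middle shelf.
2. Close it and adjust by that reading until it holds near 80 °C for 15 to 20 minutes. Watch the peaks, as old thermostats overshoot.
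3. Give a scrap of bare backing the full 20 minutes. Wait until it comes out flat before mixing your gel.
4. Cure the patches on that shelf with the probe beside them, checking after five minutes.

If the oven swings too much, use your usual one if it's free, or try 60 to 65 °C for about an hour. Check that an offcut has set right through, and give it longer if it smears.

Bin the ruined lot, including any flat-looking pieces, since both the drug and the dose per area may have changed.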